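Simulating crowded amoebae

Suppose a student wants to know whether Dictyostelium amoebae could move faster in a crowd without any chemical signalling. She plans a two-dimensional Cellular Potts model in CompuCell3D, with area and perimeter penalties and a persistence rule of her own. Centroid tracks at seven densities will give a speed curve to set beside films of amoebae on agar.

Agreement between the curves would be weak evidence if a single simulation setting could reverse the trend. That happens with PersistentMotion in 2D Morpheus models, where speed climbs with density unless cells are required to stay connected, in which case it drops. The same sensitivity is not established for other software or persistence rules, so the student should begin with a small test.

She should run her lowest and highest densities both with and without a connectivity constraint, holding everything else fixed. These four conditions are needed even if the amoebae look whole. For each setting, she subtracts mean speed at low density from mean speed at high density. To see whether cells split or cross, she can also view closely spaced frames with every amoeba in its own colour.

If the two differences agree in sign and rough size, she can proceed with her planned series. If the constraint changes the trend, she should repeat all seven densities with it enforced, confirming that a solitary amoeba still crawls. She then keeps a speed-up that remains, or reports one that disappears as dependent on the connectivity setting.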